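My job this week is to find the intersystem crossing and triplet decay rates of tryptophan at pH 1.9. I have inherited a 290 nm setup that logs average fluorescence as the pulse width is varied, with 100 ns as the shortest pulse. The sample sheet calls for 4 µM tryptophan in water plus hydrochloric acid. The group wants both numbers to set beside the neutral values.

The recipe needs changing before anything else. In acid without buffer, the signal rises between roughly 0.5 and 10 µs, right across the triplet decay at 1–3 µs. Excitation probably lowers the carboxyl pKa, turning dim cations into brighter zwitterions that are slow to revert. My fit could miss the triplet entirely.

At this pH, the exchange rate is about 0.8×10⁶ s⁻¹ + 0.8×10⁹ M⁻¹s⁻¹ × [HEPES]. With no HEPES, that nearly matches the triplet decay rate. With 40 mM it is forty times faster, which is why I want HEPES at a pH where I would never normally use it.

1. I will dissolve 0.477 g of HEPES, add tryptophan for a final 4 µM, titrate to pH 1.9 with HCl, and make up to 50 mL.
2. I will run companion samples spanning 0–40 mM at top irradiance. The rise must disappear and the shape must settle, because a remnant could sit unnoticed inside a decay.
3. I will record at about 1% duty cycle and several irradiances from 5 to 90 kW/cm², adding a deoxygenated sample for a larger triplet amplitude.
4. I will fit everything together with a triplet, a radical relaxing in 60–100 µs and a slower dark state. Below saturation, build-up is b = σΦ·τ·kisc, the product of excitation rate, fluorescence lifetime and intersystem crossing rate. With decay rate kt, relaxation goes at b + kt and the amplitude is b/(b + kt).
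5. I will use the lifetime at my pH, which will be nearer the cation's 1 ns. Borrowing the neutral 3 ns could make kisc up to threefold too small.

The neutral benchmarks are about 28 µs⁻¹ for kisc and 0.74 µs⁻¹ for kt in air, or 0.09 µs⁻¹ without oxygen. They are not independently established in acid, so they are only guides. I should also report that my pulses cannot resolve a protonated triplet lasting about 26 ns.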